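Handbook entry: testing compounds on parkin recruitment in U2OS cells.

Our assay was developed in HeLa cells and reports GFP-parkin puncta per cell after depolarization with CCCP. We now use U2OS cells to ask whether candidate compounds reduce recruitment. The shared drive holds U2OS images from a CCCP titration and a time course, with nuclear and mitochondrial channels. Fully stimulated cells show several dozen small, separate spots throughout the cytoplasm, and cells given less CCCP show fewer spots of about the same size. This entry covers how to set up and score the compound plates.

Keep puncta per cell as the primary score. A count becomes misleading in a new line when the cells collect parkin into one or two large clusters, which an inhibitor can shrink and dim without removing. Such cells need total punctum area and punctum-to-cytoplasm intensity. Our U2OS cells make dozens of separate spots whose number follows the stimulus, so the usual procedure applies.

1. Overlay the detected spots on a few stimulated and unstimulated images, then fix the settings. Background and reporter brightness differ between lines, and the outlines should match what you see.
2. Choose the fixation time from the U2OS time course. Recruitment may run at a different pace from that in HeLa cells. Add a later time if you need to distinguish a delay from a lasting reduction.
3. Plate several doses of each compound with and without CCCP, and put vehicle controls on every plate. The wells without CCCP reveal compounds that produce spots by themselves.
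4. Count puncta in every reporter-positive cell, including cells with none, and average within each well. Dropping the zeros would discard the most strongly inhibited cells.
5. Check control separation as (stimulated median − unstimulated median)/√(MAD₁² + MAD₂²), where each MAD is 1.4826 times that group's median absolute deviation across wells. A value well below those of your other plates suggests a dosing or imaging fault.
6. Check cell number and look at the mitochondrial channel. A compound that kills cells or rearranges mitochondria can alter the score without acting on recruitment.
7. Repeat on independently prepared plates and compare each dose with its own plate's stimulated vehicle wells. Cells sharing a well are not independent replicates.

Report a reproducible, dose-dependent fall in counts in healthy cells as reduced parkin recruitment at the time tested.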